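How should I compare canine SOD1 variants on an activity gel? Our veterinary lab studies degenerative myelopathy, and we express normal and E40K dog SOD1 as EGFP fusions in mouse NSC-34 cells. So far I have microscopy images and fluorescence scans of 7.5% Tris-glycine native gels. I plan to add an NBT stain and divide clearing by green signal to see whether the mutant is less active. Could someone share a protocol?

Settle the tag before collecting numbers. With human SOD1, the EGFP fusion runs too close to endogenous mouse SOD1 on your type of gel for reliable densitometry, whereas the tdTomato fusion separates adequately. Extra mass does not guarantee separation, because native migration also reflects charge and shape. Your scans cannot reveal the mouse enzyme, but its activity could enter your numerator and conceal a defect.

I would use tdTomato for activity and save EGFP for microscopy and denaturing Westerns. That advice has only qualitative backing from one cell line and gel system, and dog fusions may migrate differently. E40K also changes the charge, so check each construct's position.

1. Express both canine tdTomato fusions. Alongside them, prepare untransfected cells and cells carrying an inactive fusion, such as human G85R. If you add treatments, pool and replate each transfection at six hours.
2. Harvest roughly two days after transfection into cold 100 mM Tris, pH 7.5, plus 0.1% Triton X-100 and protease inhibitors. Centrifuge and keep the supernatant.
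3. Cast a 4.5% stack over a 7.5% resolving gel, each at pH 8.8. Run undenatured samples at 4°C, starting with 60 V for 30 minutes and finishing with 125 V for 2.5 hours.
4. Image the red signal, develop the same gel with NBT/riboflavin, and overlay the pictures.
5. Make sure neither negative control clears the stain wherever a canine fusion runs. If one does, try another gel percentage or run time before going further.
6. Dilute the lysate serially and pick a load within both linear ranges.
7. Locate monomers, dimers, and oligomers, and measure the same set in every lane. Counting only dimers can miss much of a mutant protein.
8. Subtract background, divide fusion clearing by its fluorescence without including the mouse band, and scale to normal canine SOD1 on that gel. Give the dimer fraction too.

A low ratio means less activity per soluble fusion, which could reflect poor copper loading.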